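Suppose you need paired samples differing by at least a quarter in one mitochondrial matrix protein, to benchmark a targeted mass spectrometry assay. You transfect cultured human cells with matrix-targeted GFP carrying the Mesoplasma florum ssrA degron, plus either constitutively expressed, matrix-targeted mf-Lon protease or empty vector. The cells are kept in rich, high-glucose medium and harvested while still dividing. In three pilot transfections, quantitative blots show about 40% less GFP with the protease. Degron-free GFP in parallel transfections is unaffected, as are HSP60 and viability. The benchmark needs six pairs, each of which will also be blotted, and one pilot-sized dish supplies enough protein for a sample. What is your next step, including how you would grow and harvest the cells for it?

The benchmark needs a difference of at least a quarter, and three pilots gave about 40%. That is a useful margin, provided the blot difference reflects something the mass spectrometer will also see.

The band reports how much antibody-reactive GFP is in the lysate, whatever the cause. Poorer transfection, promoter competition, cell death or fewer mitochondria could all weaken it. Unchanged degron-free GFP argues against the first two, and unchanged viability and HSP60 argue against the others. In any case, the benchmark depends on an abundance difference more than on its mechanism.

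The targeted assay counts peptides, so unimported precursor or partly digested GFP could contribute signal and narrow the gap. Lon generally degrades an engaged substrate processively into short pieces, making a large store of stable fragments unlikely. Precursor should appear as a slightly larger band, and nothing described suggests it is accumulating. Neither possibility warrants another pilot.

Growth conditions matter because division dilutes GFP in both samples and competes with degradation. Slower growth or respiratory medium might enlarge the difference, but could also alter expression, import and mitochondrial content. The 40% was already obtained in dividing cells on high glucose, so changing those conditions would trade a measured, sufficient effect for an unknown one. Larger dishes are unnecessary too, since one pilot-sized dish supplies a sample. An individual pair could fall short through transfection variation, but the planned blots should reveal that.

My next step is to make the six pairs as independent transfections, each with protease and empty-vector dishes handled side by side. I would keep the pilot's dish size, seeding density, DNA amounts and rich, high-glucose medium, and harvest at the same interval while the cells are still dividing. I would wash and lyse them as before, then split each lysate between blotting and mass spectrometry. The only check is the planned blot, confirming that each pair differs by at least a quarter. I am confident that most, and probably all six, will qualify.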